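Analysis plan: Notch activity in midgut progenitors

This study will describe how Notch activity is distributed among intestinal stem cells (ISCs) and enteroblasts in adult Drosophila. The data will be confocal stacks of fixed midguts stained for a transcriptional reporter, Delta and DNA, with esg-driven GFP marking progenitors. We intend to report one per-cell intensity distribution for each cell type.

**Reporter.** We will use E(spl)mβ-lacZ, which detects low baseline activity in ISCs alongside the much stronger enteroblast signal. The customary Su(H)GBE-lacZ leaves ISCs at background, so their distribution would mostly describe noise.

**Controls.** Reporter-free flies will define staining background. To test Notch dependence, reporter flies carrying esg-Gal4, temperature-sensitive Gal80 and Notch RNAi will move from 18°C to 29°C as adults for up to a week. Comparison flies will match their temperature and reporter dosage.

**Measurement.** Small Delta-positive cells will count as ISCs, and their Delta-negative, GFP-positive neighbours as enteroblasts, regardless of β-galactosidase staining. Corrected intensity will equal the mean within an eroded three-dimensional mask minus the median of matching reporter-free cells. All values will be plotted without thresholding.

**Acceptance criteria.** We will attribute ISC signal to Notch only if knockdown brings it close to background. Because knockdown also removes bright enteroblasts, normal ISCs lacking a bright neighbour must show signal too.

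**Limits.** Support for this reporter is qualitative, so we will validate the quantification on pilot images and claim no numerical activity ratio.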